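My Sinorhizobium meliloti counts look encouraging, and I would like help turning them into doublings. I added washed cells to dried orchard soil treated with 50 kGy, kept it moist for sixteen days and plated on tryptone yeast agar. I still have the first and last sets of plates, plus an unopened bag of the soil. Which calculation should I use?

The natural first move is to take log2 of the final count over the initial count. That credits every colony to Sinorhizobium, yet bacteria such as Deinococcus can survive heavy irradiation and regrow after wetting. How often is uncertain, so check yours. Incubate replicate portions of spare soil, moist and uninoculated, for sixteen days, plating periodically and keeping plates at least a week. Identify your saved colony types by strain-specific PCR, then calculate log2(confirmed final count/confirmed initial count), per gram of dry soil. Until then, your totals are upper bounds and do not demonstrate growth.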